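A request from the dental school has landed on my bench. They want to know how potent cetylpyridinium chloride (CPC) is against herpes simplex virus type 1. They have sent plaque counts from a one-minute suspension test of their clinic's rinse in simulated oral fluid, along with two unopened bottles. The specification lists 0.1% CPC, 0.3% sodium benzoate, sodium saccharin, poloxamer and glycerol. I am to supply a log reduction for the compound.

They are asking about a compound, but their counts describe a mixture. I could equate the two only if the other ingredients neither helped nor hindered, and being harmless to virus doesn't stop an ingredient from hindering. Benzoate can cost CPC whole logs of kill. However wide the assay range, these plates cannot show such a loss. The answer has to come from plain CPC, with the excipients then restored one at a time.

1. I'll start with the specification. Millimolar concentration is 10,000 times percent (w/v) divided by molecular weight, giving roughly 2.9 for CPC and 21 for benzoate. That is plenty of aromatic anion to associate with a cationic surfactant. Saccharin is also an aromatic anion, so I'll request its concentration, although it is only a suspect.

2. My panel will be 0.1% CPC, CPC with benzoate, CPC with saccharin, CPC with both, the bottled rinse and a blank base. All will share the same pH, oral fluid and one-minute contact, with ingredients at product strength.

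3. At one minute, samples and controls go through size-exclusion columns so that killing stops. I need recovery and cell toxicity checks for each preparation, since those set how much reduction I can see.

4. Each reduction is log10(control titer / treated titer). An additive counts as an antagonist when it shrinks that figure beyond replicate variation. Two plaque-free treatments settle nothing about interaction, so I would repeat those diluted or with briefer contact.

5. The rebuilt mixture ought to behave like the bottle. Otherwise I'll investigate the poloxamer and verify the CPC concentration.

Meanwhile, I'll tell the school that their figure belongs to the rinse and is probably low for CPC itself. Evidence for the benzoate effect is slim and may not transfer exactly to herpes, so I won't guess how low. How long anything lasts in a patient's mouth would need clinical testing.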